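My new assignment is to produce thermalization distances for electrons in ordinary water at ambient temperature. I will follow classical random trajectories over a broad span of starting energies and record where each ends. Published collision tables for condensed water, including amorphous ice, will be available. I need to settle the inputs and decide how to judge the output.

Simulated distance grows with the elastic mean free path, and ice tables have longer paths than liquid ones. If I borrow them, my slow electrons will settle farther away than radiolysis suggests. I could force a match by multiplying the elastic cross sections about twentyfold, but low and high energies would still fit poorly.

So I'll begin from liquid-derived paths, keep their angular distributions with them, and obtain σ from 1/(nλ), where n is 33.4 per nm³. Ice is still workable for inelastic collisions.

Different labs reach different results, which means I need my own comparison. I'll vary just the elastic set, then repeat with the assumed anion capture toggled, since that shortens tracks too. Under 2.5 eV I'll consult photoinjection distances. For 8.0–14.1 eV I'll set electron–partner separations, local ejections included, beside the 6.9–8.3 nm radiolysis root-mean-square radius. Past several hundred eV, continuous-slowing-down ranges give a rough target.

Should both miss, I'll revisit energy loss, capture and how I measure distance. Ice is acceptable if it fits throughout. If it overshoots and liquid fits better, I'll use liquid.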